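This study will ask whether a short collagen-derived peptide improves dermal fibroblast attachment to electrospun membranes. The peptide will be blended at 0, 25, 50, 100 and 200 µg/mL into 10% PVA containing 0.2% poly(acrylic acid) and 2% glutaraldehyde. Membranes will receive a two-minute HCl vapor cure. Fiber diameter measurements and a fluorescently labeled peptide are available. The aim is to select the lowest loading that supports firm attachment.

Preparation requirement. Only membranes whose first liquid contact after curing is 1 M NaOH will enter the loading analysis. A conventional first wash in water or medium lets blended peptide escape from otherwise stable fibers. Every loading could then resemble plain PVA, and an active peptide would be wrongly rejected.

Processing. All groups will be cured promptly, held dry under vacuum, and transferred directly to the NaOH for 12 hours at room temperature under corrosive-handling precautions. This includes the zero-peptide group, because alkali can itself change adhesion. Medium washes will follow until the pH consistently matches unused medium. Mounted membranes will receive 12 hours of ultraviolet light and 6 hours in DMEM at 37 °C. Extracts will be screened for cytotoxicity, with any necessary quench placed after the base.

Retention. The mechanism is unknown and the conditions have not been optimized, so retention will be verified locally. Labeled membranes will spend 24 hours in either water or NaOH, and fluorescence will be measured in membrane and bath against pH-matched standards, alongside dye alone in alkali. Base-treated samples should lose little over a further day in water.

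Primary outcome. Eight-well plates will receive 60,000 cells in 500 µL per well. After four hours they will be shaken at 50 rpm for 10 minutes. Percent attachment will equal 100 × attached / (attached + floating), with independent spinning batches as replicates. We will choose the lowest loading on the response plateau that exceeds the control. Unshaken attachment and proliferation discriminate poorly and will not guide selection.

Supporting outcomes. Soluble peptide at 100 µg/mL should reduce attachment, while its scrambled counterpart should not. Images on days one and two will be scored for layers or aggregates. No conclusions will be drawn about covalent bonding or retention over weeks.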